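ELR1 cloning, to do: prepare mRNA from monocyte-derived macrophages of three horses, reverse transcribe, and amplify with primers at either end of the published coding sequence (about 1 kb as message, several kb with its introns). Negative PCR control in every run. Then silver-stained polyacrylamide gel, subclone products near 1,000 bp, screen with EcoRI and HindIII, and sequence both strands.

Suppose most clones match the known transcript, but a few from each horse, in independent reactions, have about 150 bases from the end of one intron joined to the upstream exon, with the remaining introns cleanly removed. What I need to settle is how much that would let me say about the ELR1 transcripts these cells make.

Reverse transcription copies RNA as it stands, so each clone records the junctions of a message, whereas chromosomal DNA carries every intron in full. Splicing normally joins a donor site to an acceptor ending in AG. If the spliceosome uses an earlier acceptor inside an intron, the last part of that intron stays in the message, attached directly to the upstream exon. That is the structure these clones would have.

Could the extra sequence come from genomic DNA in the mRNA preparation? A genomic product from these primers would be several kb long and would contain all the introns. These inserts would be roughly 1.15 kb, with the other introns removed precisely and the first part of the affected intron missing too. Contaminating DNA does not supply those junctions, so it cannot explain the result. Unspliced precursor RNA fails for the same reason. Recovering the same junction from three horses in independent reactions, with clean negative controls, also makes a chance PCR or cloning rearrangement very unlikely.

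I could therefore conclude that these macrophages make at least two ELR1 transcripts: the known form and an alternatively spliced form that uses a 3′ splice site about 150 bases upstream of the usual one. In describing it, I will align the junction to the gene, identify the AG and its preceding pyrimidine tract, and translate the exact sequence. An insertion divisible by three with no stop would add about 50 amino acids. A stop or frameshift would predict an altered, probably shortened receptor, lacking its membrane anchor if the change precedes the transmembrane segment.

The variant appears to be the minor form, although clone counts after PCR and size selection give only a rough guide to abundance. Its protein product would remain a prediction, but the sequences would be sufficient to report the splice variant itself.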